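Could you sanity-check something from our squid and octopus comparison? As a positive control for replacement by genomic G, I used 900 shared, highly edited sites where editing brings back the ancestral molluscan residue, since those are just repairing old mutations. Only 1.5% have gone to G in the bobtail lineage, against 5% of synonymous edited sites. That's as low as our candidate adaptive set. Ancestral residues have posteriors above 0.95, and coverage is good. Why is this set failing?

The likeliest problem is that this set isn't a true positive control. Restoring an ancestral residue tells you that G was once tolerated, but not whether it would be harmless today. By requiring sharing between squid and octopus, you picked sites that have stayed editable A since those lineages split. Simple repairs have had all that time to revert to G, which could leave a set enriched for sites where A is kept for a reason.

You have about 14 replacements where the synonymous rate predicts 45, so chance is unlikely. I'd consider these explanations:

- The editable A is now maintained by selection. The unedited protein or regulation of the mixture may be useful, or the A may support a duplex needed for neighbouring edits. Intermediate or tissue-variable editing would point towards the former, and a deficit confined to clustered sites towards the latter.
- The sets were ascertained differently. If bobtail editing contributes to calling a site shared or highly edited, you select against G there. Define every set without bobtails, using identical filters.
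- The synonymous baseline is too high. Poorly matched sequence context or ancestral G miscounted as a new substitution could inflate it. Match on flanking bases, editing level and sharing, and confirm A at the squid and octopus ancestor, which your posteriors for the older molluscan residue don't establish.

First rerun with bobtails held out and matched synonymous sites, since that is quick and tests both artefacts. Whether ancient coleoid recoding sites resist replacement is disputed, so also vary the species set and the rule for calling ancestral editing, one at a time. If the gap remains, split the 900 by editing level. Sites edited nearly completely in all tissues are the best candidates for pure repair and should go to G more often. With so few events, use only two bins and add other lineages if you can.

For a positive control, simulate substitutions in the bobtail sequences to test the pipeline itself. Report the 900 as a test class. Their resemblance to your adaptive candidates doesn't by itself undermine those candidates.

To test repair without ancestry labels, count all ancestral recoding and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). If editability has no value and weak sites prefer A, at most NA = S × Nw/Sw strong sites prefer A and the rest prefer G. Expect at least NA × RN + (N − NA) × RS replacements, where RN and RS are the lineage's background nonsynonymous and synonymous A-to-G rates. A significant shortfall supports adaptive editing in the set as a whole.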